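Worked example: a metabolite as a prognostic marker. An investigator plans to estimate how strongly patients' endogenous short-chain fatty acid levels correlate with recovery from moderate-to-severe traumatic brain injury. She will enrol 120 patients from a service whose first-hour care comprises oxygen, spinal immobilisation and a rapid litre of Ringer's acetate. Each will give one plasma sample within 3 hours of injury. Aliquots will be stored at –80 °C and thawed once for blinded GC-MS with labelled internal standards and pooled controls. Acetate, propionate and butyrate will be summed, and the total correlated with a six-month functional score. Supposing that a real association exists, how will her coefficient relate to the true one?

Let's ask what the mass spectrometer responds to. It counts acetate regardless of origin, and a litre of Ringer's acetate supplies roughly 28 mmol. Endogenous plasma acetate is roughly 0.05–0.2 mM, with propionate and butyrate at a few micromolar or less, so our sum is essentially acetate. We have just infused ten or more times the whole extracellular pool.

Could it clear before sampling? Acetate's half-life is on the order of minutes, so patients sampled late may be near baseline. Those sampled during or soon after infusion could be several times higher, approaching millimolar levels, and shock slows clearance. Even a minority of such values would dominate the variance. Labelled standards and pooled controls would look perfect, because the acetate really is there.

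Endogenous levels might also drift after injury, but that is probably small beside the infusion. Timing matters mainly through the interval since the fluid ran.

If we had no endogenous association at all, we would still see widely varying totals, and possibly a correlation, if sicker patients were sampled sooner or cleared acetate more slowly. With a real association and unrelated infusion noise of, say, three times the endogenous standard deviation, we would keep only about a third of the coefficient.

Her coefficient will therefore most likely be pulled substantially towards zero, and links between severity and clearance could distort it further or reverse its sign. She should sample before infusion or recruit where acetate-free fluid is used. Failing that, she should analyse propionate and butyrate separately, allowing for dilution, and interpret acetate only in samples drawn well after the infusion ended.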